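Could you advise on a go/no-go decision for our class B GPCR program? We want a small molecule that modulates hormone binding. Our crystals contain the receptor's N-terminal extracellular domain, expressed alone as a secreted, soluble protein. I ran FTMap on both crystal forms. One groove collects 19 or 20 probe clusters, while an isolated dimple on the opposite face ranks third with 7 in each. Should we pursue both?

The standard test asks for 16 clusters in the main hot spot, and its weakness is that it rejects real allosteric pockets within a GPCR's seven-helix domain. For those, a top-three position in FTMap or FTSite is the better guide. Your construct, however, is a soluble domain with no transmembrane bundle, so use the standard test as it is. Advance the groove, check that it has room and neighboring hot spots for a drug-sized molecule, and confirm binding with fragments. Shelve the dimple, since third place does not make up for its low count.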